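Screening tumour-reactive T cell receptors against normal cells is meant to expose self-reactivity. The cytokine TNFα can stay near background even while the T cells discharge their granules, probably because making cytokine takes stronger stimulation. Self-reactive receptors then pass.

Similarly, sequencing the small RNAs that plants cut from viruses can miss a pool in which most plants are infected. The signal depends on the plant's silencing defence, which possibly weakens during persistent infection. Both tests demand something beyond their target.

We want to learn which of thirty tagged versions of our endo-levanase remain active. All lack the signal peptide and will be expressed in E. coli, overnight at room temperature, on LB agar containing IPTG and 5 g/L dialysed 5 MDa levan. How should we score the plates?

Appearance is an indirect measure, so any rule risks losing positives that fall short of the chosen look.

| Target | Extra demand | Wrong verdict |
|---|---|---|
| Recognition | Cytokine production | Tumour-specific |
| Infection | Small RNA production | Uninfected |
| Levan cleavage | Digestion to transparency | Tag inactivates enzyme |

The fact to learn is that endo-levanase can make this agar cloudier. Expressing E. coli produces a wide turbid halo, while concentrated purified enzyme produces a clear centre edged with turbidity. Score either change as a candidate. Then melt agar plugs at 100°C and run 0.5 µL by thin-layer chromatography, looking for an oligosaccharide ladder absent from distant and empty-vector plugs.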